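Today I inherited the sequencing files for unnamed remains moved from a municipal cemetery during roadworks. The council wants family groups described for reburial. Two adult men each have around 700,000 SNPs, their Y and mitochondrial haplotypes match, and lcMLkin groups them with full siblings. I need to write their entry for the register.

I can't write "brothers" yet. Even at this coverage, lcMLkin can overestimate unshared DNA and make father and son look like siblings. For every first-degree pair, I'll impute individually with GLIMPSE, run ancIBD, and separately plot windowed pseudo-haploid mismatch. Father and son should share nearly everything in long segments and stay around 0.75 of the unrelated mismatch rate. Brothers should share about three quarters, with long stretches at 0.5, 0.75 and 1. If both checks agree, they decide the entry. Otherwise I'll write "first degree, type unresolved".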